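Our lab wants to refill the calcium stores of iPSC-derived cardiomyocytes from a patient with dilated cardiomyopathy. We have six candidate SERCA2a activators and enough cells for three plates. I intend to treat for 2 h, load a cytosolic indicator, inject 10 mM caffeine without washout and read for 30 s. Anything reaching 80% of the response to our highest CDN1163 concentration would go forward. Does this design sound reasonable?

I would drop the 80% rule, because it could reject your cleanest candidates. In HL-1 cells, CDN1163 increases the caffeine peak but also extends half-decay from seconds to tens of seconds as the dose rises. SERCA activation need not do this, since clearance during caffeine depends mainly on the Na⁺/Ca²⁺ exchanger. Your benchmark could therefore combine fuller stores with impaired removal. Exchanger involvement is unproven, and your cells may behave differently.

Find out by piloting the top CDN1163 dose beside vehicle. Collect 10 s of baseline, then read at least every 2 s for two to three minutes, because 30 s could miss the halfway point.

For the main plates, subtract baseline from peak and express that rise as a percentage of the plate's mean vehicle rise. Also record how long each well takes after its peak to lose half the rise. Plot both against concentration, using CDN1163 simply to confirm responsiveness. Advance candidates that raise amplitude with near-vehicle decay, and confirm them by measuring thapsigargin-sensitive ATPase activity in cardiac microsomes.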